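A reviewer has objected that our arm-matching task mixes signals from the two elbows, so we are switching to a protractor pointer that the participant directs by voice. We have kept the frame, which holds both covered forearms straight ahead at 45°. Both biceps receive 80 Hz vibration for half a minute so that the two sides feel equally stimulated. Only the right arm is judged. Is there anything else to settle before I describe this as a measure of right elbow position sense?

Replacing matching with pointing is the usual way to exclude the second arm, but it only removes that arm from the response. Its sensory signal still counts. In your frame, left vibration is likely to cut the right arm's illusion by around a fifth, or 2–3°, probably because aligned limbs are sensed partly relative to each other.

The most useful change is to remount the left support about 90° outward, still at 45° elevation. You can then keep both vibrators with little interference.

The effect has only a small evidence base, so give the reviewer your own control:

1. Test the old and new mountings with the left vibrator on and off, always vibrating the right. Randomise three or more repeats of each, letting baselines recover.
2. Score each illusion as the pointer's elevation before vibration minus its elevation during vibration.
3. Calculate each person's one-arm minus two-arm illusion, and test whether remounting shrinks that difference.
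4. Collect judgements of the vibrated left arm in both mountings. Comparable illusions suggest that its stimulus remains effective.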